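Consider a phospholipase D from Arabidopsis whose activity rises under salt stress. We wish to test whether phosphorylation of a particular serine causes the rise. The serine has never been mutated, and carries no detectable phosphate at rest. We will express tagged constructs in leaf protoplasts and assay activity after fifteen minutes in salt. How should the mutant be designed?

The experiment asks a single alteration to remove one property and spare the rest. Because properties depend on shared parts, several may disappear together, with the entire defect attributed to one. Depleting Sec22b to block a transport route in immune cells, for example, can also deplete endosomes needed for antigen presentation, possibly inflating that route's apparent role.

Here the bystander is catalysis. An inactive mutant would ignore salt, and phosphorylation would seem essential. In mammalian PLD1, alanine at Ser-505 reportedly abolishes basal activity for unknown reasons, while glutamine preserves it. For the plant enzyme, this is only grounds for suspicion.

Build both alanine and glutamine versions. Measure unstressed activity for each mutant (M), equally expressed wild type (W) and empty vector (V), and calculate (M − V)/(W − V). Before examining salt responses, select a mutant whose value is near one within replicate variation, however unlike serine its side chain looks. If neither qualifies, these mutants cannot isolate the role of phosphorylation.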